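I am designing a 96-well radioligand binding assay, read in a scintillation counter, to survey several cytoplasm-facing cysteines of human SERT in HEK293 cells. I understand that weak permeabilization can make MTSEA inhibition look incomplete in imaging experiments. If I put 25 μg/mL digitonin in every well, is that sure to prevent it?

No, although it is a sensible starting point. That dose is established for rat SERT Cys277 in HeLa cells, where lower doses leave transporter unmodified and still binding. Your positions, transporter and cells differ.

Run MTSEA curves at 25 μg/mL and two higher doses, including the parent lacking the cysteines. Subtract nonspecific binding and normalize to MTSEA-free wells at each dose. Choose the lowest dose giving maximal inhibition while preserving specific binding, and call a mutant partially inhibited only when inhibition levels off with both detergent and reagent.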